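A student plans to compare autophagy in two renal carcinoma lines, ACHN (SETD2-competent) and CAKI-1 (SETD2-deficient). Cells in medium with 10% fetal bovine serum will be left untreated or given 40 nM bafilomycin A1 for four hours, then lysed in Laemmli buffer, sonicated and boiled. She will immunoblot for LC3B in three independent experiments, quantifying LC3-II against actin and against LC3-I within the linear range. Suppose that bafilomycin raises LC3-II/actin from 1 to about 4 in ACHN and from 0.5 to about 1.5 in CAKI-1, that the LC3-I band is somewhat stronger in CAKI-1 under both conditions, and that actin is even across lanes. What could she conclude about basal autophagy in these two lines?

I start with how much LC3-II accumulates when degradation is blocked, since that estimates flux. ACHN gains about 3 units in four hours and CAKI-1 about 1. The fold increases are closer, fourfold and threefold, so both lines turn over their LC3-II, but much less passes through that pool in CAKI-1.

I wonder whether CAKI-1 simply transcribes less LC3B, which normalising to actin wouldn't cancel. To explain the gap, it would need to supply roughly a third as much protein, and I would then expect its LC3-I to be scarce too. Instead, LC3-I is somewhat stronger under both conditions. The precursor is available and less of it is being converted, so weak transcription is an unlikely explanation. The antibody may recognise the two forms unequally, but that bias is shared between lines, and the even actin argues against a misleading denominator.

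I also ask whether the same bafilomycin dose blocks both lines equally. A partial block in CAKI-1 would understate its flux, but it would have to conceal about two thirds of the true accumulation to erase the difference. The threefold rise shows that the drug is working well, and drug sensitivity cannot explain why untreated CAKI-1 already has less LC3-II alongside more LC3-I. A higher dose would check saturation, though I would expect it to refine the size of the difference without changing its direction.

I think she can conclude that both lines have basal autophagic flux and that it is lower in CAKI-1, at roughly a third of the ACHN level by LC3B-II accumulation, consistent with reduced LC3 lipidation and autophagosome formation. That fits a role for SETD2, but these lines differ in many other ways, so attributing it to SETD2 would require restoring it in CAKI-1 or depleting it in ACHN.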